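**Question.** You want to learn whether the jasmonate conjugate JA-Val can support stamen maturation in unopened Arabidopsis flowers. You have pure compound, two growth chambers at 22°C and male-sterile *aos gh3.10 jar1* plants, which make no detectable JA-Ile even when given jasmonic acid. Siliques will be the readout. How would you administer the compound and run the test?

**Model answer.** Conversion of the candidate into JA-Ile is the obvious worry, but this genotype takes care of it. The harder matter is that the responding tissue is covered, and reagents that enter poorly understate what buried cells can show. Deep cells in whole flatworms stain faintly for RNA until a clearing solution is used, possibly because it loosens the tissue.

Sepals and petals probably hinder polar conjugates likewise, so simply spraying could give a false negative.

Sprayed JA-Ile itself barely restores fertility even in plain *aos*, where methyl jasmonate works reliably. Choose the route with JA-Ile first. Treat at least six *aos* plants per group daily for two weeks with 0.1% Tween-20 vehicle, 500 µM JA-Ile or, in the other chamber, 440 µM methyl jasmonate. Compare spraying with placement inside buds, an unproven option. Judge by siliques, since whole-flower chemistry cannot establish delivery. Test JA-Val in the triple mutant, with all three controls, only by a route through which JA-Ile reproducibly rescues.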